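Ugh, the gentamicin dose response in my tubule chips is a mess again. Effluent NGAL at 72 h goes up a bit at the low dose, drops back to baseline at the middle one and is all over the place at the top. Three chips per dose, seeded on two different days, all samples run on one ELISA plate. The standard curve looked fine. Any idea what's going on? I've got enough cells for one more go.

My best bet is that chip-to-chip variation, especially between seeding days, is swamping a weak gentamicin response. With three chips per dose, the low-dose bump and middle dip could easily be noise. The top-dose scatter may be real, since injured cells release more NGAL but chips that have lost cells make less. Uneven flow is the other candidate, because slower chips give more concentrated effluent.

Before using any cells, replot each chip by seeding day, convert NGAL to ng per hour using the collected volume, and compare with any images. Clustering by day points to seeding, scatter that shrinks after conversion points to flow, and low NGAL in patchy chips points to cell loss. Check that samples fell within the standard curve, and run LDH on any unfrozen effluent.

For the last go, seed everything on one day and use vehicle plus two doses with four or five chips each, keeping one or two for a positive control such as 50 to 100 µM polymyxin B. Collect a 24 h baseline, exclude leaky or patchy chips, and randomise the rest across pump positions. Unless your images suggest otherwise, I'd try about 1 and 5 mM gentamicin, as cultured tubule cells often express little megalin and need millimolar doses. Dose through the lumen, leave out streptomycin, and check the pH, because concentrated gentamicin sulfate can acidify medium.

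Collect daily, weigh the tubes for volume, and express NGAL output relative to each chip's own baseline. Measure LDH fresh, freeze the rest in single-use aliquots, and finish with live/dead staining and a nuclear count.

If NGAL stays flat despite visible injury, try KIM-1 on the spare aliquots and rely on LDH and cell counts. If only polymyxin causes damage, your cells probably take up too little gentamicin.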